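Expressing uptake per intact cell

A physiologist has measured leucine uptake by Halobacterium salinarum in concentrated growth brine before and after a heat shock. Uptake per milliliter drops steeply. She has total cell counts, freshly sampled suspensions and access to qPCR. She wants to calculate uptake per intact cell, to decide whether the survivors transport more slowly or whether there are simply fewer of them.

The desired rate is U/(Nf), where U is bulk uptake, N is total cell concentration and f is the intact fraction. Any overestimate of f makes survivors look sluggish.

To obtain f, block damaged cells' DNA with propidium monoazide (PMA). Each halving of amplifiable template costs one cycle, so the remaining share is S = 2^−(ΔCt − ΔCt of live cells), where ΔCt is the delay PMA causes. If a share q of dead-cell DNA still amplifies, S = f + q(1 − f). Thus S approximates f only when q is much smaller than f. Ordinary treatment in brine leaves q at around 3%, so a true f of 1% would read as 4%, understating the rate fourfold.

Reducing q requires both better dye access and a target long enough to catch a lesion. Exchange the brine for 2 M NaCl, 25 mM KCl and 15% sucrose, which keeps live cells whole. Allow ten minutes in 5 mM EDTA to disaggregate the S-layer. Incubate portions with and without 50 µM PMA for ten dark minutes, apply blue light on ice for 40, then lyse and amplify roughly 580 bp.

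Once killed controls show q below 0.001, use U/(NS) wherever S is well above that floor. Heat-shocked survivors might not withstand EDTA, so compare live/dead microscopy before and after it.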